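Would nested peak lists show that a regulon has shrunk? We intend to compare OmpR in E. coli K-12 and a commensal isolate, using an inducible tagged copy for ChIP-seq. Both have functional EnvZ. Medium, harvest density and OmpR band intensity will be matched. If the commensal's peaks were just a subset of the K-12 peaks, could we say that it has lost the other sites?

Best answer: Band intensity counts molecules, whether or not they have received the signal that helps them bind. Wherever binding depends on such a signal, a cell that passes on less of it can appear to have fewer targets, although every target is intact.

For OmpR the signal is phosphorylation, and a functional EnvZ doesn't guarantee a particular level. Your commensal might simply have less phosphorylated OmpR, which you would misreport as evolutionary loss. Don't assume that direction, though. Unphosphorylated Bordetella BvgA loses its sites, whereas streptococcal CovR, whose phosphorylation can differ about fivefold between strains, can give more peaks when less phosphorylated. Results are also inconsistent across labs, so for OmpR this needs a direct check.

You can't claim loss from equal protein and a shorter list. Put both strains through replicated ChIP-seq at a dose giving clean peaks and at one about fourfold higher. Quantify phosphorylation at each by Phos-tag, with chilled, unboiled extracts and a heated control. Read the enrichment of each site against those values, sorting promoters from non-promoters, and score it as shared if both strains pass the same cutoff at either dose. For sites still missing, repeat the ChIP in a kinase-deficient mutant of the more phosphorylated strain, which should show which ones respond to phosphorylation. Then search the remaining candidates for deletions or promoter changes.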